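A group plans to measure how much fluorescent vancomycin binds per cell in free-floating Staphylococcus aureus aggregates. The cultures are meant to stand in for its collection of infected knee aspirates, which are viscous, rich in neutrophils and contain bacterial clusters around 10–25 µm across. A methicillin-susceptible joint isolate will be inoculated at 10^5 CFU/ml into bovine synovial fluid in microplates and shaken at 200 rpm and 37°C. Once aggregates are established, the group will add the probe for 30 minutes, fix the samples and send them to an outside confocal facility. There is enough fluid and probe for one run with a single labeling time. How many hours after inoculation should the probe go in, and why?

The aspirates contain clusters 10 to 25 µm across, so that is the size the culture should have when the probe arrives. Size matters because vancomycin binds cell wall as it moves inward. In a much larger clump, thirty minutes may label mainly the outside, lowering the apparent binding per cell.

Synovial fluid supplies proteins and polymers that stick staphylococci together, which might suggest that an hour or two is enough. But rapid clumping needs frequent encounters, and at 10^5 CFU/ml the cells start roughly 200 µm apart. A cluster of the desired size holds hundreds to thousands of cells, so some growth must come first.

The fluid is also food, and unlike an infected knee it has no continuing supply of neutrophils to restrain that growth. The shaking, besides aerating, brings clusters together and can sweep them toward the middle of the well. An overnight culture therefore risks producing a few large masses, hundreds of micrometers across or more. They would look well established while representing these aspirates poorly.

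Let's estimate the window between those extremes. Assume about an hour of lag and a doubling every 40 to 60 minutes. Three hours gives only four to eight descendants per founder. Six hours gives about 30 to 180, and if daughters stay together and several such groups merge, we reach the lower to middle part of the target range, though laboratories report mixed results on how quickly aggregates reach a given size in synovial fluid. Beyond that, growth and merging should accelerate together.

The fluid could inhibit this isolate, and its viscosity could slow collisions, but neither seems enough reason to wait overnight with a strain recovered from a joint. The probe is an antibiotic derivative, but thirty minutes should change cluster size little. Fixation stops growth during shipping, although pelleting could pack separate clusters together.

I would add the probe six hours after inoculation. I am fairly confident that this will match the aspirates better than an overnight culture, and only moderately sure of the exact hour, since the growth rate is assumed. As precautions, fix and ship the samples without hard pelleting, and have the facility record diameters so that binding is reported for clusters of 10 to 25 µm.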